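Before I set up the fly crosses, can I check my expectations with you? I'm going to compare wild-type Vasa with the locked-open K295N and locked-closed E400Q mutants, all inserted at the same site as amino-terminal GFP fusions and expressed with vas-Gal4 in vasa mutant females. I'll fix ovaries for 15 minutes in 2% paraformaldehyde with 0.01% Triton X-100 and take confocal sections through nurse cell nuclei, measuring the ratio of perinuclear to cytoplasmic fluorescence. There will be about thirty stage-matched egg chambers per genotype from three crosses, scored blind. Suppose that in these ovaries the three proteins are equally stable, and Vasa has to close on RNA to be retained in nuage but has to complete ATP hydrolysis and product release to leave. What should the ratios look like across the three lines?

On your assumptions, K295N can't close on RNA, so it shouldn't be retained and should look diffuse. Wild type binds and leaves, giving a clear perinuclear ring over a cytoplasmic pool. E400Q binds but can't finish the cycle, so it should accumulate in nuage at the cytoplasm's expense.

Could the Triton in the fixative distort that? Washing out soluble GFP-Vasa would lower the denominator and inflate the ratios. But 0.01% is very little detergent, and the paraformaldehyde is crosslinking protein at the same time. All three lines get the same treatment, and modest extraction would mostly brighten existing rings relative to the cytoplasm, so I can't see it reversing the order. The shared insertion site and driver, with equal stability, also make expression differences an unlikely explanation.

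The straightforward prediction holds, then. E400Q should have the highest ratio, wild type should be intermediate and clearly above one, and K295N should be lowest, close to one.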